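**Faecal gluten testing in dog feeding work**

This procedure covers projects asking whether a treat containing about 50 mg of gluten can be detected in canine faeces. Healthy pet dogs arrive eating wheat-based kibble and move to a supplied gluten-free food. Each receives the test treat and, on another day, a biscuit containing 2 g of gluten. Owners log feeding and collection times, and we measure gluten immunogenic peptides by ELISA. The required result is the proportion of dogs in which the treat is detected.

1. **Wait more than a week after the last wheat kibble, and require negative faeces in addition.** In people, peptides from gram quantities can recur a week or more after eating, even following several negative days. Dosing as soon as a dog tests negative risks crediting old kibble to the treat. Use two weeks as a cautious, untested starting point.

2. **Feed the treat first and the biscuit about four days later.** This keeps the biscuit's long excretion period out of the treat's results.

3. **Collect every motion, mix it thoroughly and run at least two aliquots.** Excretion can be intermittent and uneven. Urine testing, if validated for dogs, may flag scavenging but can miss small amounts.

4. **Date each positive from the kibble and from every dose already given.** Start with windows of 0.5–3 days for the treat and 0.5 to at least 8 days for gram quantities. These are borrowed from limited human evidence, so check them through step 7.

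5. **Name a source only if a single window contains the sample.** When a dose's only positives lie in overlapping windows, write "indeterminate, possible carryover", even if negatives came between. Note that the new dose fits but delayed excretion is not excluded. Do not decide by concentration, because an old large dose and a recent small one can read alike.

6. **Calculate detection with indeterminate dogs scored as detected, then as undetected.** The gap shows how much depends on attribution. If windows overlap in every dog, report that the schedule cannot isolate the later dose.

7. **Give some dogs neither treat nor biscuit, keeping the same negative-sample rule and collection times.** Their positive fraction, c, measures kibble carryover. With q as the positive fraction after the treat, true detection is p = (q − c)/(1 − c), assuming independence. This corrects the overall rate without establishing the source in any one dog.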